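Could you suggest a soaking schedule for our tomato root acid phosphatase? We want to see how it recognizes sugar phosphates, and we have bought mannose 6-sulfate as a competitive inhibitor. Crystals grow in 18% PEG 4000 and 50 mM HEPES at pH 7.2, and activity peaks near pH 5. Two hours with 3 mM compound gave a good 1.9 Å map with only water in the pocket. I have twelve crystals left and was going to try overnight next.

Save those crystals until you have measured inhibition against pH. Extra time cannot fix weak equilibrium binding, and a sulfated mimic can lose around two orders of magnitude in potency over two or three pH units. Its best pH need not be the activity peak.

Run IC50 curves at pH 7.2, 6, 5, 4 and 3 with substrate held constant, and get Km at each. Convert using Ki = IC50/(1 + [S]/Km). Your most hopeful occupancy is [L]/([L] + Ki), where [L] is the soak concentration.

Next, use a spare crystal to see how near the strongest inhibition you can go. Make a new PEG solution at that pH, with about as much compound as dissolves and around 0.6 M of a suitable buffer, so that neither ligand nor carryover moves the pH. Try 15 minutes, then freeze with glycerol added and pH, buffer and compound unchanged. If crystals crack, use intermediate pH steps.

Look for the complete sugar in an omit map, since an isolated tetrahedral peak is probably a free ion. This advice rests on little evidence, so follow your curves if they disagree with it.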